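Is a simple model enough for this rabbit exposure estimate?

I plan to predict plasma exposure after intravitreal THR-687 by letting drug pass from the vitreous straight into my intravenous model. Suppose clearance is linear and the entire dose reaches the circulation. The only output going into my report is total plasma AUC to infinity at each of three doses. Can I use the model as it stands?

Yes. That model gets into trouble when you need the curve's timing. It puts the THR-687 peak near two hours, whereas rabbits peak after roughly 12–24. Timing varies among labs and drugs, so anyone scheduling blood draws should check it in a pilot and add a transit compartment if the peak is late.

You only need total AUC, however. With linear clearance and complete absorption, a delay changes the curve's shape and leaves its area alone. Keep your model and report AUC = dose/clearance for each dose.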